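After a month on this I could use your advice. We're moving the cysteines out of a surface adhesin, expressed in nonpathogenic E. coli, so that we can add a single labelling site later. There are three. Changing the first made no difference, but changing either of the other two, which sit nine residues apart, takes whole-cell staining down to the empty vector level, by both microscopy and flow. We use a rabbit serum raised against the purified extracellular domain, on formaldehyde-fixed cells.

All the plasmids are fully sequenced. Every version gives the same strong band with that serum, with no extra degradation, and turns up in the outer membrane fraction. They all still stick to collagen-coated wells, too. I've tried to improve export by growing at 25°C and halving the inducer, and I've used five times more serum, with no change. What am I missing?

My best bet is that the mutants are on the surface, but your serum can't recognise them there. Two cysteines nine residues apart with the same phenotype probably form a disulfide, and losing it may change the fold and hide epitopes well beyond that loop. Even a polyclonal serum can go completely dark, since it may rely on only a few accessible epitopes on fixed cells. The Western can stay strong because denaturation exposes linear epitopes. Collagen binding argues that export is fine, provided empty vector cells don't stick, so check that if you haven't.

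First, test exposure directly. Treat intact, unfixed cells with 100 µg/mL proteinase K for 30 minutes, stop with PMSF and blot with your serum beside untreated cells, checking that a protease-sensitive periplasmic protein survives. Similar digestion of wild type and mutants confirms display. If only the mutants are protected, check that they are digested after permeabilisation, as an altered fold can resist protease. If they are, export is back in question, since outer membrane fractions can include aggregates and protein that never crossed. An extracellular HA or FLAG tag, well away from the pair, is a good second readout.

Alongside that, stain live and fixed cells side by side, using wild type, both mutants and empty vector. If live mutants stain, formaldehyde is masking the epitopes, and you can simply stain before fixing. If they stay dark, the fold itself may be hiding them. Include live wild type treated with 10 mM DTT for 20 minutes, then washed and blocked with 20 mM iodoacetamide. Losing signal relative to an iodoacetamide-only control would support disulfide-dependent recognition, though no change is inconclusive because the bond may be buried. I'd stop adjusting temperature, inducer and serum.

You may not need to remove the pair at all, because disulfide-bonded cysteines don't react with maleimides. Keep both, remove the first cysteine, and add your labelling site to that version. Try 50 to 100 µM of a membrane-impermeant maleimide dye for 30 minutes at pH 7, without reductant, comparing against the same construct lacking the new site. If that control stays near empty vector background and the new site labels, you have what you need.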